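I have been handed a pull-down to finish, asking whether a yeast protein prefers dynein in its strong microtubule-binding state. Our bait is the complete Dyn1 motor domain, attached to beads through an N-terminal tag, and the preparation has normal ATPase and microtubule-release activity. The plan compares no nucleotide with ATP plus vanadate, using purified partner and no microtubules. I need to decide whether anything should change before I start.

The bait is a complete, working motor domain, so its stalk remains connected to the ring that normally controls it. I would worry about residue boundaries if the stalk had been cut and fused to seryl-tRNA synthetase. There, the artificial junction sets helix alignment, and a four-residue shift can leave a supposedly strong construct weak. Our protein has no such junction, and nucleotide sets its state. I can follow the plan as written.

I will split one batch of beads, keeping half nucleotide-free for strong binding and giving half ATP plus vanadate for weak binding. Both sets will receive the same partner concentration series, and I will maintain each condition through the washes. Beads without dynein will provide the background for each buffer.

After subtracting that background, I will divide retained partner by recovered motor and compare the curves across independent repeats. Consistently greater binding without nucleotide would support a preference for the strong-binding motor. It would not locate the contact, since nucleotide changes other parts of dynein too.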